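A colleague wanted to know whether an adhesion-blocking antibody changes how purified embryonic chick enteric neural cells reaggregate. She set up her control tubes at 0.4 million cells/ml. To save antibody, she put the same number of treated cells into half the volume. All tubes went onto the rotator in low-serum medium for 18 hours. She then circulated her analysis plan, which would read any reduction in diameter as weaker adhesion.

The review pointed out that halving the volume had put the treated cells at 0.8 million cells/ml, which could reduce diameter even if the antibody did nothing. It is tempting to think that crowding could only enlarge aggregates, or that their poorly adhesive crest cell shell fixes their size. With quail cells, however, one expects a plateau up to about 0.5 million cells/ml and smaller, much more numerous aggregates above it. Chick cells may do likewise, although that needs checking.

The reviewer advised repeating both arms at 0.3 million cells/ml, counted after recovery from sorting, with the same volume, sorted fraction, rotation speed and duration. At that density, modest counting errors should hardly affect size. Untreated tubes at 0.4 and 0.8 million would show how much crowding alone contributes.

She should size at least 50 aggregates per condition, record small or loose clusters separately, and repeat across independent preparations. Only a difference that persists at matched density should be credited to the antibody.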